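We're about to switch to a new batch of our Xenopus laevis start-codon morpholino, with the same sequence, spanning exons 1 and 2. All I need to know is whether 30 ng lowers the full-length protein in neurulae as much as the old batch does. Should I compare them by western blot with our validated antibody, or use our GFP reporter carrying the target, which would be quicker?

Your target is assembled during RNA processing, so the reagent may also catch the unfinished transcript. A junction-spanning morpholino can cause intron retention with only about 12 bases paired, probably by hampering the splicing machinery. Yours may well do so, and a blot couldn't distinguish that from blocked translation.

That ambiguity matters when the conclusion concerns how the protein was lost. You are asking only how much is lost with two batches of one sequence, and depletion by either route counts.

Use the western, since it measures that quantity directly. Inject siblings with 30 ng of old batch, new batch or control, in equal volumes, and collect them at the same stage. Compare the full-length band after normalising for loading, and repeat in three clutches. If depletion matches, switch batches.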